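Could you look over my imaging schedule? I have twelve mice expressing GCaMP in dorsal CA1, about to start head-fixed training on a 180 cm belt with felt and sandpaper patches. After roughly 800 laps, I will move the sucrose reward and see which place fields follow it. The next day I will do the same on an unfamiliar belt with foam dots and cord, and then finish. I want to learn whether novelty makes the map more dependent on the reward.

Stopping on that day could make you credit novelty for something that outlasts it. Your foam belt is both unfamiliar and second. In a second environment with the same task, goal-referenced cells can dominate and go on dominating after the animal knows it well. The addition you need most is therefore another test after about 800 laps on that belt.

Start six mice on each belt, with the reward fixed. Take the baseline before they ever touch the other belt, because going back may not recover it. Test the second belt on first exposure, then again once the lap counts match. Keep some mice from each order on their first belt and retest them on the same days, to measure the effects of time and repeated moves. With more animals, separate cohorts would let every test be a first reward move.

For each test, image about 100 laps, move the sucrose 90 cm, and image another 100. For cells with reliable fields in both blocks, take the change in peak position, Δ, and compute d = min(|Δ|, 180 − |Δ|). Find the tolerance w where the shift histogram from a fixed-reward session drops to chance. If that is 15 cm, cells with d ≤ 15 are space-referenced, those with d ≥ 75 are goal-referenced, and the rest are intermediate. Random remapping would put a sixth in each referenced class.

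Report all three fractions for every mouse. Confirm them by correlating population vectors between blocks, aligned first to the belt and then to the reward, and see whether goal-referenced fields gather after the reward or span the lap.

A return toward baseline after matched training supports novelty. A bias that remains, beyond any change in the controls, supports history. Either could happen in your mice, since the evidence for persistence is limited to tactile belts and labs get different results for unknown reasons.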